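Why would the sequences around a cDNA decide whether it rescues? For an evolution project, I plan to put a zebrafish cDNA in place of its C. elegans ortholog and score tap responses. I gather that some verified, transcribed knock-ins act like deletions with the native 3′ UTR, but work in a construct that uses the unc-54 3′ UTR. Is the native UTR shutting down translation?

Copy the whole successful construct, because the UTR has not been singled out as the cause. That means the native promoter, GFP::T2A, your in-frame cDNA with its stop codon, the unc-54 3′ UTR and a selection cassette left in place.

The failing and rescuing designs differ in several ways. The native UTR may yield too little protein, as you suspect. It is also possible that GFP::T2A or the cassette improves expression, or that the loxP scar left after cassette removal impairs it. Changing only the UTR could omit the feature you need.

What is established is that human PTEN replacing daf-18 can resemble a deletion in the native arrangement and restore behavior at least partway in the other. For a fish gene, that is a reason to check before reading failure as evolutionary divergence.

Start with the unmodified fish coding sequence in the complete construct, and establish rescue beside wild type and a matched null on the same day before comparing any altered versions.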